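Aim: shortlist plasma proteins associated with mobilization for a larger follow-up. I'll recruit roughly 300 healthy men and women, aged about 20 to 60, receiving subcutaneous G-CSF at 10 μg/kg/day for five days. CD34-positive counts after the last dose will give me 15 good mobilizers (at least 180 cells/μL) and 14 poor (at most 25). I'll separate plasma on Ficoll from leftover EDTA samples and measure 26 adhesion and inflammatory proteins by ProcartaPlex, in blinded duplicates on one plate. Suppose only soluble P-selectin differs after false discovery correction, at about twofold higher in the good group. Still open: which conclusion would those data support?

If this candidate failed in follow-up, I would look first at the blood before it reached the plate, which blinded duplicates cannot assess. Platelets can release P-selectin while leftover samples wait, and a gentle Ficoll spin leaves some in the plasma. Random handling differences would mostly add noise, however. A false twofold difference needs consistently different handling, platelet content or platelet activation between groups. Modest count differences alone are unlikely to suffice, but compare counts and processing delays, and keep dilution identical.

Age and sex could also differ between your extremes. Their associations with soluble P-selectin in healthy adults are generally small, roughly tens of percent at most, so even a marked imbalance is unlikely to produce a doubling. Check them, but I would not expect adjustment to remove the signal.

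Timing sets the firmer limit. If these are leftovers from the CD34 counts, both measurements follow five days of G-CSF. A stronger response could itself increase P-selectin shedding, so the association could be real while P-selectin neither predicts nor drives mobilization. That still meets your shortlisting aim.

The data would support taking soluble P-selectin forward as a protein associated with good mobilization in G-CSF-treated donors. Expect a smaller effect across the whole population, since you selected extremes and the best of 26 candidates, and do not regard the other 25 as excluded. In the follow-up, collect promptly processed, platelet-poor plasma before and after G-CSF, and model CD34 count continuously with age, sex, platelet and leukocyte counts.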